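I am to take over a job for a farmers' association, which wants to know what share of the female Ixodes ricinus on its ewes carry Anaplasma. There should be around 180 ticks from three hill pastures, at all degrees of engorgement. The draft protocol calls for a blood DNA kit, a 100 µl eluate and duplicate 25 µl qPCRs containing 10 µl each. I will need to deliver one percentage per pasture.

My percentages depend on what a blank well means. In females of this species taken from dogs and cats, 10 µl of extract can silence even a heavy dose of target. That is not established for sheep, and labs get different results, so I need evidence from these extracts.

Could I simply use 2 µl throughout? With 10 copies in an eluate, two such wells would catch a third of infections at best. I will therefore keep the larger volume for screening.

Afterwards I will pick about 20 negatives across pastures and feeding stages, including flat ticks, since those can block too. I will put enough Anaplasma control DNA in the mix to amplify every time, while staying near realistic loads. Each extract goes in at both volumes, and I will count missing or late curves against spike alone.

A clean result means keeping my calls and doing spot checks. Inhibition at both volumes means trying more dilution or a cleanup, then spiking again. If 2 µl fixes it, I will rerun every negative that way and add the new positives to each pasture's count.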